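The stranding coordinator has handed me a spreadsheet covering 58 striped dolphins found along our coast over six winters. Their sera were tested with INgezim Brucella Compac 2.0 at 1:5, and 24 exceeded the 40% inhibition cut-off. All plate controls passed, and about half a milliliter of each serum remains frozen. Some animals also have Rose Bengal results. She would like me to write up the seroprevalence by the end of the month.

These readings arise when serum prevents the kit's antibody from binding its antigen, so less color develops. Brucella antibodies do that, but concentrated dolphin serum probably also blocks nonspecifically. At 1:5, something like one unexposed dolphin in five reads positive, and 1:10 only reduces the problem. I cannot report those 24 as they stand.

I will retest everything at 1:20, with 5 µL serum in 95 µL diluent, still applying 40% to 100 × (1 − sample optical density / negative control optical density).

Because support for 1:20 is limited, I will also request culture-positive sera and dozens from aquarium dolphins with clean histories, prior negative serology and no wild contact. Plotting duplicates at 1:5, 1:10, 1:20 and 1:40 will show which dilution detects the most infections without false positives. I expect 1:40 to cost sensitivity.

A negative Rose Bengal result will not overrule the ELISA, since that test misses infected dolphins. My estimate will carry a confidence interval and a warning that carcass sera may behave differently from aquarium sera.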